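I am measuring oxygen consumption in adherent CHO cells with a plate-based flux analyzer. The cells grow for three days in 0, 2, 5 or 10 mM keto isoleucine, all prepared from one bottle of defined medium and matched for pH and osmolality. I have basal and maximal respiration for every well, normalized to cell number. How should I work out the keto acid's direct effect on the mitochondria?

A keto isoleucine dose series can also be a riboflavin series, because the additive can deplete that vitamin before any cells are present. Respiration needs cofactors made from riboflavin, so simply fitting oxygen consumption against dose could mix two effects. Your top dose might leave only about a third of the vitamin, though this is poorly replicated and the biological consequences are unknown. Thiamine should stay essentially unchanged despite forming adducts.

1. Prepare all four media again and measure riboflavin by LC-MS with a labeled internal standard, which corrects for ion suppression.
2. Measure it again after your usual storage and after three days in cell-free wells in the incubator.
3. If the media differ by more than assay variability, add wells with riboflavin restored to the control level. Protect them from light and confirm by assay that the level holds.
4. Repeat the respiration measurement. An effect that disappears on restoration points to vitamin loss, while one that persists supports a role for the keto acid itself.

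If riboflavin matches throughout, fit your existing data against dose.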